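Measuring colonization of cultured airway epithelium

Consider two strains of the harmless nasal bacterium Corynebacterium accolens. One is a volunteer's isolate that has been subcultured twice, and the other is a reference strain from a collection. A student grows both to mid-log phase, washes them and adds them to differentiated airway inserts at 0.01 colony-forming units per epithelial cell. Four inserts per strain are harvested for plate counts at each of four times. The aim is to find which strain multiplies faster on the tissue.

A single matched inoculum is suitable for this question. The design resembles one that causes trouble in virology, where a passaged stock may carry defective interfering particles that infectivity assays overlook. Those particles hinder intact virus when both enter the same cell, so an isolate can seem inferior to a plasmid-derived virus at a multiplicity of 0.01 and yet equal it at 0.001. Viral stocks with different histories are therefore compared over a range of doses.

The organisms here are bacteria that divide on the epithelial surface using their own replication machinery. Subculturing them produces no equivalent particle, and the student can proceed in the standard way.

First, plate each inoculum to confirm that the starting counts were similar. Next, plot the natural logarithm of colony-forming units per insert against time, and identify the interval over which the rise is roughly straight. Fit a linear model containing strain, time and their interaction to that interval. Because each insert is harvested once, the observations are independent. The interaction estimates the difference in growth rate and should be reported with its confidence interval.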